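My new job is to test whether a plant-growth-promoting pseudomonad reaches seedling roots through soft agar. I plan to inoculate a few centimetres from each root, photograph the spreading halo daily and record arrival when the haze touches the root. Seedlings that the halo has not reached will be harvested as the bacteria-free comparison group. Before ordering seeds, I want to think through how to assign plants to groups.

The weak point is calling a root bacteria-free because the agar around it is clear. Bradyrhizobium diazoefficiens USDA 110, on four-colony swim plates, has about 10⁷ CFU/ml sitting 4 mm past the visible edge. If my pseudomonad also extends beyond its haze, I would record arrival late and put exposed plants in the comparison group.

I will check on spare plates at the intended harvest age. Using new tips, I will sample about 16, 8, 4 and 2 mm from the halo, outermost first, and also beside the root. Each 100 µl goes into 900 µl of sterile water to be vortexed, shaken and vortexed again. I will plate triplicate 20 µl drops, initially at total dilutions of 10⁻² to 10⁻⁶, and divide colonies per drop by 0.02 ml times the total dilution.

An uninoculated plate will be my blank, and agar with a known addition of cells will show recovery. Counts well above the blank will send me to the microscope with fluorescently tagged cells to exclude carryover. I will judge arrival by counts and grow my comparison seedlings on separate, uninoculated plates.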